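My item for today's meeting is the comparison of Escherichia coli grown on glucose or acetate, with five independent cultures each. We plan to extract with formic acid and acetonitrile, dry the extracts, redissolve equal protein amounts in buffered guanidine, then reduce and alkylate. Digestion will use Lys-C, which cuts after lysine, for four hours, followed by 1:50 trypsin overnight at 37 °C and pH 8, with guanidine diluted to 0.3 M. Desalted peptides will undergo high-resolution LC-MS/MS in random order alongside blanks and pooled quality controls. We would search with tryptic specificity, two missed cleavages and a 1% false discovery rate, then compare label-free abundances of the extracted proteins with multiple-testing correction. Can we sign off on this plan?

Sign-off depends on whether the carbon source could change peptide recovery independently of protein abundance, since both groups otherwise receive the same processing.

The most specific candidate is lysine acetylation. In E. coli this is known to vary with carbon metabolism through acetyl phosphate, and an acetylated lysine resists both Lys-C and trypsin. One condition could therefore lose some ordinary peptides without losing protein. However, occupancy at most sites is very low, commonly below one percent, and protein estimates generally draw on several peptides. This would matter for a study of individual sites, but should scarcely move a protein-level comparison.

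Carryover of acetate or other medium components could in principle alter digestion pH. Yet the formic acid added to both groups should dominate any such difference, and drying followed by buffered redissolution largely removes it. Formic acid can also formylate proteins, but exposure is shared, with no evident reason for a substantial difference between groups. Guanidine at 0.3 M is compatible with overnight trypsin digestion, particularly after Lys-C, and two missed cleavages allow for the remaining inefficiency.

Acetate-grown cells are generally smaller and slower growing, with fewer ribosomes. Equal protein input removes the difference in yield, while the shift in composition is part of the biological response being measured. The solvent will favour some proteins over others, but the stated comparison concerns extracted proteins and makes no claim to complete coverage or copies per cell.

At the instrument, random order keeps drift from tracking carbon source, blanks reveal carryover, and pooled controls show analytical stability. Five independent cultures per condition should readily resolve the large changes expected, such as increased glyoxylate cycle enzymes on acetate. Identification errors and multiple comparisons are each already controlled.

None of these routes is likely to create or conceal a meaningful difference in the relative abundance of extracted proteins. Confidence in the design is high, and the plan can be signed off as written.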